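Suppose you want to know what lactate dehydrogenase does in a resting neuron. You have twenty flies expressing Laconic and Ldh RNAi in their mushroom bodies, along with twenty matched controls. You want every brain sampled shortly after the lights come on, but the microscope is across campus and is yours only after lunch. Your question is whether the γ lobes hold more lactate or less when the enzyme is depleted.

You might assume those brains must be alive under the objective. Yet resting differences remain readable after brief cold fixation. So dissect in PBS that morning, fix every brain for 30 minutes in ice-cold 4% paraformaldehyde, and measure YFP/CFP after lunch. Expect knockdown to raise the γ lobe ratio. Because binding lowers FRET, that means less lactate, suggesting these neurons use Ldh to maintain their resting pool. The evidence is slim and supports only direction, so check that 40 mM lactate, applied before fixation, lowers the ratio in your hands.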